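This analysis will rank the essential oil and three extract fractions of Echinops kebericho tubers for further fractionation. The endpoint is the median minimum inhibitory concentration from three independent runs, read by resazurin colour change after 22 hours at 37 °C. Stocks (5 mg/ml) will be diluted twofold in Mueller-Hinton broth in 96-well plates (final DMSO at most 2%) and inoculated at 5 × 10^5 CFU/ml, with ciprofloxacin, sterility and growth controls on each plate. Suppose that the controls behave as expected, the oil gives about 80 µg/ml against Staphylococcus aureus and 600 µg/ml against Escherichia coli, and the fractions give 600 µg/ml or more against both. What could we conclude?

The wells contain up to 2% DMSO, and the listed controls do not include solvent alone, so we should consider whether DMSO could account for any inhibition. Preventing growth of these species generally takes roughly 10% or more. At 2%, growth may slow slightly, but cultures will still reduce resazurin after 22 hours. The solvent is also diluted along with the sample, so a well containing 80 µg/ml holds about an eighth as much as one containing 600 µg/ml, or roughly 0.25% at most. Finally, S. aureus grows in the fraction wells at the same dilution at which the oil stops it. DMSO therefore cannot explain the activity or the ranking.

With the controls behaving as expected, we will read the medians at face value. The oil is the most active preparation against S. aureus, by at least sevenfold to eightfold, or about three doubling dilutions. Broth microdilution normally varies by about one dilution either way, so a gap of this size across three independent runs is convincing. An MIC of 80 µg/ml is promising for an unpurified plant mixture.

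Against E. coli, the oil is only weakly active at 600 µg/ml and cannot be separated from any fraction within one dilution of that value. Its preference for S. aureus is consistent with the Gram-negative outer membrane and efflux pumps limiting the accumulation of hydrophobic compounds. The three fractions are weak at best against both organisms, and those within one dilution of each other will be treated as tied.

We would conclude that the essential oil inhibits growth, chiefly of S. aureus, and ranks first. It will go forward for fractionation, with the S. aureus MIC used to follow the active constituents.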